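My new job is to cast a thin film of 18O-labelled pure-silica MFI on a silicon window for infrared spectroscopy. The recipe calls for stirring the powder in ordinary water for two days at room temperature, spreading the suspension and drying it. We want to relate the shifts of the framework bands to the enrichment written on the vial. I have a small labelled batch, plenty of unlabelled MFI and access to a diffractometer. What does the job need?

The two days in ordinary water are what a zeolite specialist would circle. MFI exchanges its framework oxygen with liquid water at room temperature, even as a hydrophobic solid with no detectable silanols. Loss of label occurs in CHA, and I should expect it here too, although I cannot put a size on it beforehand. I could end up pairing my band shifts with an enrichment the film no longer has, and a clean diffraction pattern would give no warning.

I'll first try mounting the labelled powder dry, checking its enrichment at the time of use, and practise casting with the unlabelled supply.

If only a cast film will do, I'll divide a pinch of labelled powder, take one half through the recipe and keep the other out of water. After identical drying, I'll have both analysed for 18O by isotope mass spectrometry. Any shortfall exceeding measurement scatter is label gone.

For the final plot, I'll use the enrichment measured on material from the finished film in place of the number on the vial.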